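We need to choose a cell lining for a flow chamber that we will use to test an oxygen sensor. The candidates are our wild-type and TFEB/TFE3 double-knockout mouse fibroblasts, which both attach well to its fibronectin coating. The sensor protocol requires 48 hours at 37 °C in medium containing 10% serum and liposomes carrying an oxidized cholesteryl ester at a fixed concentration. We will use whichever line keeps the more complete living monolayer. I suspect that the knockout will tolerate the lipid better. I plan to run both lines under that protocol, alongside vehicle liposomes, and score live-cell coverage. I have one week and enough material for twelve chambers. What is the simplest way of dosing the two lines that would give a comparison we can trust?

What does this comparison have to predict? It has to tell me which lining survives the sensor protocol, so the obvious choice is the protocol concentration for both lines.

Could equal concentrations mislead me because the lines handle lipid differently? Losing TFEB and TFE3 may alter uptake and lysosomal hydrolysis of the ester, so the knockout could look tolerant simply because it processes less. That would matter for a claim about mechanism. Here, a lining that survives by taking up less is just as useful, and matching internal doses would test conditions you will never use.

Could serum bind the lipid, or the ester change over 48 hours? Both are possible, but both would also happen during sensor testing. Could poor adhesion masquerade as toxicity? Both lines attach well to the coating, and the vehicle chambers will reveal losses unrelated to the oxidized ester.

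What if one line fills its gaps by growing faster? That still gives you a living monolayer. For the same reason, I would rank the lines on absolute coverage, since normalizing to vehicle could favor a line that is patchy in both conditions.

Are twelve chambers enough? Two lines with two treatments make four groups, and 12 ÷ 4 = 3 chambers each. That should expose a large difference, though it could miss a small one, and the run fits within your week.

So what would I do? I would follow your plan, giving confluent monolayers of both lines the same liposome preparation at the fixed concentration, with the protocol's volume and flow, and choose the line with more live coverage at 48 hours. I am confident that this is the right comparison. I lean weakly toward the wild type winning, because these factors help cells cope with lysosomal stress.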